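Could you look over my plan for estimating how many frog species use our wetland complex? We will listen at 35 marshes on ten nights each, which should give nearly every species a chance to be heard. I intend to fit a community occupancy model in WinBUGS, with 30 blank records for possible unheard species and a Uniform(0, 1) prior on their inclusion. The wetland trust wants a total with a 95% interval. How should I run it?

Ten nights may leave few frogs unheard, so give convergence particular attention. In simulated communities fitted in JAGS with a Beta(0.001, 1) inclusion prior, richness has its worst R-hat when hardly any species are missed, and long runs can leave it high. Your software and prior differ, so find out whether your fit does the same.

Start three chains with all 30 extra species excluded. Monitor richness, which is the number heard plus the number of extras included in each draw. If its R-hat stays over 1.1, look at each trace, and assess the community means and spreads of occupancy and detection on their own. Then run a fourth chain with all 30 included at the start, using an identical burn-in. Chains that begin alike can hide dependence on their starting point.

Tabulate richness for each chain. Long spells at different totals, or totals that follow the starts, mean you should report the sticking and distrust the interval. If every chain rests near the number heard, leaves it only briefly, and has converged community parameters, send the trust the richness distribution with its R-hat.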